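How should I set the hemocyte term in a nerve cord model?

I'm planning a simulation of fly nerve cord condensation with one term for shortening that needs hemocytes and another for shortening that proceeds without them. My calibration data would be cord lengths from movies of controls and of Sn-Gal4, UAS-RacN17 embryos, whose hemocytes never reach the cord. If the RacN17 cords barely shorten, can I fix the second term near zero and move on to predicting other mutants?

Cord lengths from RacN17 embryos reflect two changes at once: hemocytes are missing from the cord, and they are in excess in the head. The trapped cells can keep secreting and signaling. Shortening can almost stop in these embryos, whereas embryos with no hemocytes still shorten the cord, though less than normal. There is also qualitative evidence that trapping can herniate the gut and deform the cord. Your fit could assign this extra damage to the hemocyte term and carry the error into every prediction.

Calibrate it this way instead.

1. Cross srp^AS into the marker line used for your movies to obtain hemocyte-free embryos.
2. Verify that the cells are gone from both head and cord. A bare cord alone cannot distinguish removal from trapping.
3. Image about ten age-matched embryos each from the control, RacN17 and cell-free groups. Record cell location, cord length and any gut or cord damage.
4. For each embryo, calculate shortening as (starting length − final length) / starting length, using the same developmental interval.
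5. Compare the two perturbed groups. If they match, either serves for this readout. If RacN17 is worse, use the cell-free group. If removal is worse, look for cells escaping the block, action at a distance or side effects of removal before fitting anything.
6. Divide mean cell-free shortening by mean control shortening. This is your working value for the share that proceeds without hemocytes, and one minus that ratio is the share lost on removal.

Don't call the lost share a collagen term, since removal eliminates every hemocyte function together. It isn't guaranteed to be unbiased either, so vary it and see whether your predictions hold.

Leave the second term unfixed until you have the verified cell-free movies, and calibrate it against those.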